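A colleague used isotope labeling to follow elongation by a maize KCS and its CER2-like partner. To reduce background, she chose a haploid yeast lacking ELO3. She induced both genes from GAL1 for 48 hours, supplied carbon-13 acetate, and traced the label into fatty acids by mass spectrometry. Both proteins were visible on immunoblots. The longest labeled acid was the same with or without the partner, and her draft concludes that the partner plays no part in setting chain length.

The conclusion goes beyond the experiment. A tracer reports what these cells made, and two of her choices can keep a capable pair from making anything longer.

The first is the expression regime. Maize pairs that only increase quantity after galactose induction can complete an additional elongation cycle under constitutive expression. The second is the host, since elongase-deletion haploids can conceal extension even then. Whether deletion or ploidy is responsible is unsettled, and good immunoblots rule out neither problem.

She should rebuild both high-copy plasmids with the GPD promoter, move them into a wild-type diploid, and grow it on selective glucose at 30°C for a full 72 hours. Cultures with each gene alone and with neither belong in the same run. Because glucose can reduce labeling from acetate, she should also measure unlabeled fatty acids, checking trace detection of 30:0 and longer products against standards.

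If a longer acid appears only with both genes, and again in a different diploid, extension is supported. Otherwise she should report the limit for the conditions tested, and consult plant mutants before denying the protein a role.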